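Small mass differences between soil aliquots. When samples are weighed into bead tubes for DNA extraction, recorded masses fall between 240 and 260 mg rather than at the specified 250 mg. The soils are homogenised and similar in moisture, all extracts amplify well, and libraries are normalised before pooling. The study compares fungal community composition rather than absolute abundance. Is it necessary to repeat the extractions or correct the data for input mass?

No, you don't need to repeat the extractions or correct the data. A range of 240 to 260 mg is only 4% either side of the target, which is normal for weighing soil and small compared with variation in extraction and PCR. Composition is measured as proportions, and normalising the libraries removes differences in DNA yield, so scaling read counts by soil mass would have no useful meaning.

Carry on with sequencing, handle differences in read depth as usual, and describe the input as 250 ± 10 mg in your methods. Keep the recorded masses, because together with moisture content they would let you express any later qPCR results per gram of dry soil.

The same tolerance is fine for future batches. Consistent bead beating, an extraction blank in each batch and spreading treatments across batches matter much more than the last few milligrams.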